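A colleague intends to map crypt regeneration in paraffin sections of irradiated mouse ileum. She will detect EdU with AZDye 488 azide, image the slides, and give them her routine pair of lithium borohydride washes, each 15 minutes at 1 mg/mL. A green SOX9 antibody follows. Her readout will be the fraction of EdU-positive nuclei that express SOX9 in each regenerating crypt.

The order needs changing. In this tissue and preparation, clicked AZDye 488 remains bright through both washes, so the very nuclei she wants to score could look SOX9-positive from EdU alone. Once she has clicked, green should belong to EdU for the rest of the run. Because her SOX9 antibody needs that channel, she should image it first, bleach for 15 minutes in 1 mg/mL lithium borohydride, and verify that the stain has vanished. EdU can still be clicked afterward. I recommend going ahead with SOX9 first and EdU second.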